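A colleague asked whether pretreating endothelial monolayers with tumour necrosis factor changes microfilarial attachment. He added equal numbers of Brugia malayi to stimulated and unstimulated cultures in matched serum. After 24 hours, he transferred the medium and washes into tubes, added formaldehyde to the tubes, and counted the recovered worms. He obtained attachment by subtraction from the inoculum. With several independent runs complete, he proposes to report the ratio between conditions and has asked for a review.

Counts like these arise as worms divide between the monolayer and the medium, so they reflect the surface available during incubation. If that surface has been fixed with aldehyde, adherence can rise tenfold or more. This is why a test of whether attachment needs cell activity calls for unfixed, verifiably inactive cells, such as azide-treated monolayers. Findings on fixation are limited and vary among laboratories, so compare fixed, azide-treated and live wells yourself before relying on such a control.

In this experiment, formaldehyde touched only the contents of the collection tubes. The worms encountered living endothelium in both conditions, and the proposed analysis is appropriate.

He should make the routine checks of confluence and consistent worm recovery, then calculate d = ln(stimulated attached count/unstimulated attached count) for each run. Across n runs, exponentiating mean(d) gives the ratio. Exponentiating mean(d) ± t × SD(d)/√n, with n − 1 degrees of freedom, gives its confidence interval. He can report this as the effect of stimulation without adding an inactive control.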